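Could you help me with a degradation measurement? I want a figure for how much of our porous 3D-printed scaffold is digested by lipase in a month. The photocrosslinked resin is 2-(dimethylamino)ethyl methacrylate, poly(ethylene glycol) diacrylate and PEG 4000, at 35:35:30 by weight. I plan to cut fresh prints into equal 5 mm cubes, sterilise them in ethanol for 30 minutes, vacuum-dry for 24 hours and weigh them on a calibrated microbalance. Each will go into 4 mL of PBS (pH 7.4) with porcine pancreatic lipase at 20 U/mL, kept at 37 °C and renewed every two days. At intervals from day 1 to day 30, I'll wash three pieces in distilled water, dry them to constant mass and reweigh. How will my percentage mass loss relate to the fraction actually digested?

Your mass loss will overstate the fraction digested, potentially by around 30 percentage points or more, and most of it could have nothing to do with lipase.

The main reason is the PEG 4000. It has no polymerisable groups, so it sits in the network largely unbound, and it is very soluble in water. Thirty minutes in ethanol will remove only part of it, leaving the rest in your starting weight. In warm PBS it will leach out, probably mostly over the first few days, along with any uncured monomer. A cube could therefore lose a quarter or more of its mass with no digestion at all. The network's esters can also hydrolyse without enzyme, although that should contribute much less over a month at pH 7.4.

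To get the figure you want, first soak the cubes in repeated changes of water until their dry mass stops falling, and use that as the starting weight. Then run matched cubes in PBS without lipase, with the same temperature, renewals, washing and time points. The percentage lost with lipase minus the percentage lost in buffer is your estimate of enzymatic digestion.

For illustration, if unextracted cubes lost 35% with lipase and 31% without it, only about 4% of the original mass would be attributable to the enzyme. Since the difference may be that small, use more than three cubes per group at day 30.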